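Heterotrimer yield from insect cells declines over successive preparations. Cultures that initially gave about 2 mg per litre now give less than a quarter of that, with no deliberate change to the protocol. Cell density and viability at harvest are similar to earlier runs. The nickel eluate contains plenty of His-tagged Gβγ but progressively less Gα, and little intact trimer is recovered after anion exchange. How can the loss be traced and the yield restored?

The likeliest cause is deterioration of the Gα baculovirus, through either loss of titre in storage or loss of the insert during serial passage. Because the tag is on Gβγ, the nickel column recovers it whether or not Gα is present, and a healthy Gβγ virus makes the cultures look normally infected.

The quickest check is a Gα immunoblot of equal numbers of cells from early and recent harvests, alongside the soluble fraction, detergent extract, insoluble pellet, nickel flow-through and washes.

- If Gα is low in whole cells, replace the virus. Return to an early frozen stock or transfect verified bacmid, amplify at a multiplicity of infection of 0.1 or less, and use P2 for expression. Titre both viruses, then test Gα to Gβγ ratios of 1:1, 2:1 and 4:1 in small cultures, harvesting at about 48 hours. A normal titre does not exclude insert loss, so judge by expression.

- If Gα is expressed normally but appears in the flow-through or washes, the trimer is dissociating. Use fresh GDP at 10 to 50 µM throughout, keep MgCl2 near 1 mM, and exclude fluoride, including that in phosphatase inhibitor cocktails, which can activate Gα with trace aluminium.

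- If Gα is insoluble or clipped, harvest earlier, check the incubator temperature, and replace the detergent and protease inhibitors. Cleavage near the amino terminus prevents Gβγ binding with only a small shift on a gel.

If no early pellet survives, infect small cultures with the current and earliest available Gα stocks side by side. Should fresh virus also express poorly, thaw low-passage cells and check the medium lot.

To prevent recurrence, freeze a master stock as aliquots of infected cells and avoid amplifying from the last working stock. A single virus carrying all three subunits removes drift in the infection ratio. Meanwhile, the surplus Gβγ is worth keeping, as it can be combined with separately purified Gα and GDP to recover trimer.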